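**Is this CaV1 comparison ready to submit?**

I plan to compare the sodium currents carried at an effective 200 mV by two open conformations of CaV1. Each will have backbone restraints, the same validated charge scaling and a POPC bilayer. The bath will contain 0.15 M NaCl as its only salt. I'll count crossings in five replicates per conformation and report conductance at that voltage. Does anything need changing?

**Best answer**

One might worry about the conformations drifting together, but the restraints keep them distinct.

A large driving force does invite a question, because it can upset a competition in which one species holds another back. In mixed salts, this pore's strong calcium preference at 100 mV all but disappears at 200 mV, probably because bound calcium no longer blocks sodium effectively.

That requires calcium in the filter, and your system contains none. There is no block to lose and no ratio to distort, and you are claiming a conductance only at the voltage simulated.

Submit it as it stands. Calculate conductance as Nq/(tV), for N crossings in time t, using sodium's unscaled charge and the effective 200 mV, and compare the conformations against the scatter among replicates.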